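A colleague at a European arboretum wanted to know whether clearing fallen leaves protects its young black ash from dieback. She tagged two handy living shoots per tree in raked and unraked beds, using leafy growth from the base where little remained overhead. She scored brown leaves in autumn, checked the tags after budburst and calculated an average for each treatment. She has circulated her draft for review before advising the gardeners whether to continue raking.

The averages should be recalculated, because they mix two kinds of shoot. On common ash, very vigorous collar sprouts can largely escape leaf necrosis and death by spring, although they grow on susceptible trees and close to infected litter. If black ash behaves similarly, the beds with the most ruined crowns will have contributed the most flattering shoots. That could hide a benefit of raking.

The observed death rate equals (1 − f) × the ordinary rate + f × the sprout rate, with f the proportion of sprouts. A sample that is one quarter surviving sprouts understates ordinary mortality by a quarter.

Her first task is to plot both outcomes against leaf number and shoot origin within beds and years. This check matters because the evidence is sparse and comes from another species. She should begin by separating shoots with more than 20 leaves, moving that threshold if her data warrant it. A mere handful can be excluded and reported.

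If those details were not recorded, she needs another season. She should tag two reachable branch terminals per tree, note their origin and the crown's condition, and count all leaves, necrotic leaves and scars in September. In spring, a shoot killed by girdling beneath its annual growth counts as missing, since the infection may have entered elsewhere. Ordinary branch shoots should replace dead shoots, and symptomatic trees should replace dead trees.

She should then fit two linked binomial logit models to the ordinary shoots, with random effects for tree and bed-by-year. The first predicts necrosis from raking, crown status and tree cover. The second predicts death from the same variables, necrosis probability and defoliation.

Finally, she should refit with the vigorous shoots and report both answers. Zero deaths among n sprouts gives an upper 95% mortality limit near 3/n, higher when they share trees, and does not demonstrate lasting resistance.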